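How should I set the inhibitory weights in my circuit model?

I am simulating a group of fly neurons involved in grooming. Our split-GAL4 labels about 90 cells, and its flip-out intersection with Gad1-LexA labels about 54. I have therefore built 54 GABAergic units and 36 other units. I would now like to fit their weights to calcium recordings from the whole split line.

Best answer: Establish the unit numbers before fitting. Your 54 cells come from another genotype and reporter, and may include neurons outside the 90. Neither 60% GABAergic nor 36 remaining is established, and fitted weights could silently compensate for the wrong composition.

Stain the parent split line for GABA. In each brain, divide cells positive for both reporter and GABA by all reporter-positive cells. Multiply the mean fraction by 90 to allocate GABAergic units, then fit the weights. Until then, treat the fraction as unknown and check whether your predictions survive varying it widely.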